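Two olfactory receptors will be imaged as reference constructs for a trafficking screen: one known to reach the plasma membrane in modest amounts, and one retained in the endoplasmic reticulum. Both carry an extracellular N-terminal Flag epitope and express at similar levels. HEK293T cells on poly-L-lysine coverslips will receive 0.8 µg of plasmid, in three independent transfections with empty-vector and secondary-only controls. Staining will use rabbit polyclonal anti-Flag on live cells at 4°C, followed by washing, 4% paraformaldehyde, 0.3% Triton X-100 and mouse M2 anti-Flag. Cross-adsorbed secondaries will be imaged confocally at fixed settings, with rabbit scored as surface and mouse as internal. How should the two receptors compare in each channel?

Both antibodies recognise the same tag, so the first question is whether rabbit antibody covers the surface pool. As a rough estimate, 100,000 cells with 10,000 to 100,000 surface receptors each present 2 to 20 femtomoles of epitope. A typical 100 µL of antibody at a few µg/mL supplies about 2 picomoles, so it will not run out. Binding may be incomplete in the cold, leaving some surface sites for M2, but these are a fraction of an already modest pool and should add little to the much larger internal signal.

Rabbit antibody could also reach internal receptor. However, endocytosis is negligible at 4°C, intact membranes exclude IgG, and unbound antibody is washed away before permeabilisation. Occasional damaged cells will stain throughout and are easily excluded.

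The trafficking receptor should therefore show a modest, possibly punctate rabbit signal at the cell outline, while the retained receptor should resemble empty vector in that channel. Both should show strong reticular and perinuclear mouse staining of broadly similar intensity, perhaps slightly lower for the trafficking receptor. The rabbit channel distinguishes the two, and the mouse channel confirms that the surface-negative receptor is expressed.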